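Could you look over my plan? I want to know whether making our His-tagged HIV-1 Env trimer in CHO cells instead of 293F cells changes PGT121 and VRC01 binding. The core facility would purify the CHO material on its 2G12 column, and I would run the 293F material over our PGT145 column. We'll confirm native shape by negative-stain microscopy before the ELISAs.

Your column changes along with your cell line. That alone can move binding at distant epitopes, however native the micrographs look, and I wouldn't predict the direction for your trimer.

If either group must switch resin, first divide one small harvest between both, matching elution and size exclusion. Titrate PGT121, VRC01, 2G12 and PGT145 in replicate on equal amounts of tag-captured trimer, and confirm discrepancies with another harvest and surface plasmon resonance. Then purify both cell lines' material on whichever column best preserves your two epitopes, or the more economical one if they tie.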